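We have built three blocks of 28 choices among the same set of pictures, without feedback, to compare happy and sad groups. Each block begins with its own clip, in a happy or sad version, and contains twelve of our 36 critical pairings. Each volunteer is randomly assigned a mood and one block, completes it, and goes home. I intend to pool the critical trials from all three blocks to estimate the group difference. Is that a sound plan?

Yes, pool them. Dividing critical trials among blocks becomes costly when the same person goes through successive inductions and blocks, because the effect on choices can dwindle even while mood ratings keep responding. Your volunteers each see one clip and complete one short block, so every critical choice already follows a first induction. Keep twelve critical pairings in each version. Fit your usual mixed-effects logistic regression, with mood group and block version as predictors and random effects for participants and pairings, and calculate the sample size in the ordinary way.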